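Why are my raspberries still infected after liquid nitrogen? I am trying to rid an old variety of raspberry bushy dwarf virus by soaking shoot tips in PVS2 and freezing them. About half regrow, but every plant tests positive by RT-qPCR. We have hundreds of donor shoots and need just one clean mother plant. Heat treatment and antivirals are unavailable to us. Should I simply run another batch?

Lengthen the PVS2 soak first, until only about 3–5% of frozen tips make shoots. Your virus reaches close to the meristem, so conditions that protect tips well probably protect infected cells too.

Cutting the soak to let more ice form tends to lose tips without removing virus, and a modest extension is unlikely to help. Keep the freezing step, since long soaking alone is not expected to work.

1. Pilot a series of much longer exposures, no more than 15 minutes apart, because regrowth can fall abruptly.
2. Choose the time leaving a few percent with organized shoots. Merely green tissue does not count.
3. Estimate y, the regrowth fraction times the clean fraction. Freeze more than ln(0.05)/ln(1−y) tips for a 95% chance of one clean plant. Assuming 4% regrowth and a quarter clean, that means over 300.
4. Test all regenerants at three months, and retest negatives after three greenhouse months.

The evidence is thin and comes from potato, so index your pilot plants to check that it carries over to raspberry.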